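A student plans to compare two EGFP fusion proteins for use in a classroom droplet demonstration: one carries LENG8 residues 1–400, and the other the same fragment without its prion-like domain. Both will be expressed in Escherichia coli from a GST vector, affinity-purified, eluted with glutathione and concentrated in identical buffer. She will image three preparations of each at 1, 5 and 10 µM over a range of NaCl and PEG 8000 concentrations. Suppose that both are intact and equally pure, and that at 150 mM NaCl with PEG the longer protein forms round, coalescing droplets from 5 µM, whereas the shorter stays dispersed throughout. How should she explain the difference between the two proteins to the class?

Round droplets that coalesce behave as a liquid, indicating that the protein has separated into concentrated and dilute phases. Could EGFP, which dimerises weakly, be responsible? Both proteins carry it, along with any retained GST, and the shorter stays dispersed even at 10 µM, twice the concentration at which the longer condenses. The tags may shift the exact threshold, but they cannot explain the difference. Purity, buffer and PEG are also matched, leaving the prion-like domain as the distinguishing feature.

Such domains are flexible, low-complexity sequences that make many weak, short-lived contacts with other protein molecules. PEG crowds the solution and favours these contacts. Above a threshold concentration, here between 1 and 5 µM, they hold molecules together while still allowing them to rearrange, so droplets round up and fuse.

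She should tell the class that this LENG8 fragment needs its prion-like domain to phase separate under these conditions. The domain supplies the sticky contacts, and without it the protein stays dissolved.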